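Can a routine preparation add to the list of things you find? Hydrogenating a nitro-bearing phenolic morphinan, a drug-like molecule, should simply make an amine. With palladium in hydrochloric acid it can also make a chlorinated amine, by an unknown route, so one starting material becomes two products.

Similarly, amplifying two splice variants in one PCR can give four gel bands. Long and short strands pair with each other, and the looped hybrids pass for additional transcripts. These cases have no chemistry in common, but in each the procedure raises the count. That bears on a question users bring us.

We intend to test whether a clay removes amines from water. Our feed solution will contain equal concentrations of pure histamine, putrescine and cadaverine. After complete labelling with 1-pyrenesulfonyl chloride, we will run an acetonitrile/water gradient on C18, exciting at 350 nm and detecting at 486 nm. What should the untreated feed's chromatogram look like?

Three ingredients need not remain three species once they have passed through a reaction. Labelling stands where hydrogenation or PCR stood, and histamine is the ingredient that multiplies. Its extra forms could be written off as impurities or merge with cadaverine, making histamine removal look like cadaverine removal.

No analogy supplies the number, but for this system expect five peaks beyond the blank's. The linear amines give one each. Histamine can give three, all doubly labelled, equal in mass and showing pyrene excimer fluorescence. Two come well before putrescine and one just after cadaverine.

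Unlike the chlorinated byproduct, these all belong in your result. Confirm their positions with single-amine standards at several concentrations, tune the gradient to a resolution of at least 1.5 beside cadaverine, and total the histamine areas for standards, feed and treated water.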